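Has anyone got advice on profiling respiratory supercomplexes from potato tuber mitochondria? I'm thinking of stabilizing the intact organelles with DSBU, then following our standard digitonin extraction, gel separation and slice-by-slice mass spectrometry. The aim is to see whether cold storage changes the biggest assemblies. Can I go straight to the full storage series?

Run a detergent pilot first. With Arabidopsis leaf chloroplasts, DSBU given before digitonin depletes the lane, increasingly so at higher doses, while DSBU given afterward does not. The remedy there is about 1 mM DSBU followed by 1% SDS, a detergent you would ordinarily avoid. It outperforms mild detergents for protein and cross-links at 2–9 MDa, though that verdict is provisional. Neither the loss nor the remedy is established for mitochondria.

Treat one preparation with 1 mM DSBU for 2 hours at room temperature, keeping some untreated. Divide both among digitonin, dodecyl maltoside and 1% SDS, allowing the SDS 20 minutes at room temperature. For the SDS samples, start with a large-pore gel, no Coomassie and a cathode buffer containing 0.1% SDS.

Don't score by staining, which is weaker with SDS. Use mass spectrometry to find respiratory subunits moving together and linked peptides near the top. Treat the masses as apparent, because unfolding could retard normal complexes. Commit your storage series only after the pilot shows which detergent recovers your targets.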